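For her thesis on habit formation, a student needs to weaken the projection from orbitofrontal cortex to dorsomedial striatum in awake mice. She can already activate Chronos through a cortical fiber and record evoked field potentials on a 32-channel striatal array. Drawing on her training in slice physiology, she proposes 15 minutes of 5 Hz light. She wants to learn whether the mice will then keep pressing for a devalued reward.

**1. What should she expect her train to do?**

She should be prepared for no appreciable change. Protocols from slices are effective in certain awake preparations, but in this projection responses tend to remain near control values after either 5 Hz or theta-burst. Predicting the opposite of the slice effect is no safer. Her best candidate is five minutes at 60 Hz, which can produce strong depression lasting at least tens of minutes. The evidence is narrow and other laboratories' results are mixed, so she must find out directly before starting the behavioral work.

**2. How should she find out?**

The essential comparison is between several candidate trains and a group that receives only test pulses on the same schedule. Without that group, downward drift could pass for depression.

She first adjusts power until responses are dependable, at roughly 8–30 mW, and confirms that the opsin can follow each train. She then gives a 15 ms pulse every five seconds for 30 minutes before and after induction. Her measure is peak-to-peak amplitude in the 100 ms following a pulse. A channel qualifies if its baseline amplitude is significantly larger than that in the 100 ms preceding the pulse.

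Minute by minute, she computes 100 × amplitude / mean baseline amplitude and averages channels within each mouse, since they are correlated. Finally, she reports each stimulated group's change minus the control change, with a confidence interval.

**3. If 5 Hz matches the controls, what may she conclude?**

She first needs to show that the light evokes spikes and that the response is movable. Sustained 60 Hz checks for depression, and intraperitoneal cocaine at 20 mg/kg checks for acute enhancement. With those checks and a narrow interval, she can reject a large immediate effect, though small or late effects remain possible. If she switches to 60 Hz, she should track speed, which rises during the train and falls afterward. She also cannot call the depression synaptic from field potentials alone.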